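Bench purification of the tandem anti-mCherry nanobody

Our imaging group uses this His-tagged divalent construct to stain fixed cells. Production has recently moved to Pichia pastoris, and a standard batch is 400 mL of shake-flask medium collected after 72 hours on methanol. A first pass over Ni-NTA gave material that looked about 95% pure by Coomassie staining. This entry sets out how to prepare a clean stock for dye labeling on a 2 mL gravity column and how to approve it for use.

Do not approve a batch on Coomassie staining alone. Nanobodies from these cultures can hold a yellow pigment so tightly that it persists through imidazole, 1 M NaCl and even anion exchange. The key step is washing the resin-bound protein with lauryldimethylamine N-oxide (LDAO).

Buffer A is 20 mM Tris, 150 mM NaCl, pH 8.0.

1. Dialyze the medium against PBS and load it. Dialysis improves capture, whereas redissolved ammonium sulfate pellets may bind poorly.
2. Pass through 40 mL (20 column volumes) of A with 20 mM imidazole to remove loosely held proteins.
3. Pass through 40 mL (20 column volumes) of A with 1% LDAO to strip off the pigment, and keep the effluent. Do not swap detergents, because Triton X-100 does nothing to the color and Empigen only weakens it.
4. Pass through 60 mL (30 column volumes) of A alone to limit detergent carryover.
5. Release the nanobody with A containing 300 mM imidazole.
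6. Record a full spectrum with elution buffer as the blank. Pigment produces a wide peak around 400 nm, so accept a colorless stock with no detectable absorbance from 350 to 500 nm.

Noticeable protein loss is not expected, but experience extends only to a few similar nanobody fusions. Before the first full batch, process two small aliquots, omitting steps 3 and 4 for one. Compare their spectra and mCherry binding at the same protein concentration, and look for nanobody in the LDAO effluent by SDS-PAGE. If the untreated aliquot shows no pigment, leave those steps out.

If binding drops, try 0.1–0.5% LDAO and scan again, since these lower concentrations may not remove the color. The rinse is not proven to eliminate all LDAO, so measure what remains before any detergent-sensitive use. Whether the pigment itself interferes with labeling or staining is not established.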